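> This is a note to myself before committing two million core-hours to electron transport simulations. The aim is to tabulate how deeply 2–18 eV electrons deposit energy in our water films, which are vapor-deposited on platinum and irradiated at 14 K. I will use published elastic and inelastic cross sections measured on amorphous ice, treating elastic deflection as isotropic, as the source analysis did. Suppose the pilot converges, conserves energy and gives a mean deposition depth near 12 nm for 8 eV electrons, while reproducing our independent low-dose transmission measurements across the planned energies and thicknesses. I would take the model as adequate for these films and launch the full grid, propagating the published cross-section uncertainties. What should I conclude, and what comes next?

Your main exposure would be using cross sections outside the conditions that give them meaning. Ice data can be questionable for liquid water, but your targets are vapor-deposited films at 14 K, where water is expected to be amorphous. The phase therefore matches. Porosity could differ with deposition conditions, although a large effect on scattering should have spoiled the agreement across thicknesses.

Isotropic elastic deflection looks suspicious at first, since real scattering has angular structure. However, cross sections extracted through a transport analysis are effective quantities tied to its angular assumptions. You are keeping the source's convention. Substituting a forward-peaked distribution while retaining those values would introduce an inconsistency, so that objection falls away.

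Could the model get transmission right and deposition wrong? In principle, errors in elastic and inelastic scattering can compensate at a single energy and thickness. That is much harder across your whole planned range, with published inputs and independent measurements. The thickness dependence tests how far electrons travel, which is closely related to what you want to tabulate. A serious error in reflection at the platinum or entry at the vacuum surface would probably have appeared in the same comparison. Depth remains a calculated quantity, but it is well constrained, and you already plan to propagate the cross-section uncertainties.

Trapped charge could alter trajectories during prolonged irradiation. Your validation is at low dose, though, and nothing in your stated aim requires predicting heavily charged or damaged films. Numerical failure is also an unpersuasive concern given convergence, energy conservation and agreement with experiment together.

None of these objections gives you a reason for another pilot. You can be reasonably confident that the model is adequate for these films over the tested range, and take about 12 nm as its estimate of mean deposition depth at 8 eV. Launch the full grid with the uncertainty propagation you have planned.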